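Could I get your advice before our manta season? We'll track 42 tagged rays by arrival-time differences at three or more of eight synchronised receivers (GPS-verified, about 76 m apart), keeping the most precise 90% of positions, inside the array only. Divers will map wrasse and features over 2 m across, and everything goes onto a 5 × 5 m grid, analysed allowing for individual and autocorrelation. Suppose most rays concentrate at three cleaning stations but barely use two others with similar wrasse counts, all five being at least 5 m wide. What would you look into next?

The first thing I'd weigh is position error against the size of your stations. Sound travels about 1.5 m per millisecond, so synchronised receivers with good geometry should give errors of roughly 1–5 m inside the array. That is comparable to one cell, and to a manta's 3–4 m span, so some fixes will spill into neighbouring cells and associations with individual 2 m features will be soft. To turn a busy station into an apparently empty one, however, errors would have to shift most fixes consistently by perhaps 10–20 m. That is unlikely with your surveyed receivers and filtering, unless the stations nearly touch. Summing fixes within about 10 m of each station should preserve the contrast.

I'd also consider whether coral hides rays at the two quiet stations. Shadowing might plausibly halve the yield, but explaining a roughly tenfold contrast requires losing about 90% of fixes at both. With eight receivers and rays swimming above the reef, that seems unlikely. Assuming a transmission every minute or two, a 20-minute visit offers 10–20 chances of a fix. Leaving a test tag at each station during mapping would confirm this cheaply.

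I would therefore treat the preference as real and ask what wrasse counts miss. Start with cameras at all five stations to measure service: cleaner species and size, delay before inspection, cleaning time per visit, bites that make rays flinch, and competition from other clients. A few wrasse can be fully occupied by one manta, so equal counts need not mean equal availability. Alongside that, measure station height, coral structure, room to circle, and current across the tide, since steady flow can help a ray hold position. Then use the tracks to separate rays that never approach the quiet stations, suggesting routes or learned fidelity, from rays that approach and leave, suggesting poor service or conditions.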